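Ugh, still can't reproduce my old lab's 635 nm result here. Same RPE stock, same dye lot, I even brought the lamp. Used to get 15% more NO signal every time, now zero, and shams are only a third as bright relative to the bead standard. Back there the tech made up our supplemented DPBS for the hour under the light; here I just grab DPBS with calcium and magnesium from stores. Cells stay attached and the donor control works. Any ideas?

My best bet is that your cells are missing pyruvate. Supplemented DPBS often contains it, and the ordinary calcium and magnesium version has no fuel at all. In RPE cells, going without fuel can both lower the basal NO signal and abolish the response to red light, which would explain the dim shams and the lost effect together. Pyruvate may act by supplying NADH to complex I, though that is unproven. The donor control only shows that the dye can detect NO, since it bypasses the cells' metabolism.

Ask the tech for the exact recipe, including anything added on the day. Meanwhile, add 8 mM sodium pyruvate to your DPBS. Make it fresh, check the pH and warm it to 37 °C. Don't assume other fuels will do: succinate can even reverse the response, and the usual commercial mix of 5.5 mM glucose (1 g/L) and 0.33 mM pyruvate may not be enough.

The next candidate is L-arginine, the substrate for NO synthase, which the tech may also have added. You can test these ideas on one plate by comparing plain DPBS, 8 mM pyruvate, the commercial mix, 100 µM arginine alone, and pyruvate plus arginine. Give each buffer its own foil-covered sham and lit wells, at least four of each, and load the dye identically so that only the exposure hour differs. Look first for sham brightness returning to its old ratio to the beads, since a threefold change is much easier to see than 15%. Then confirm the light response on three separate days.

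If nothing restores the shams, have the old lab send a bottle of their buffer. If that works, the answer is in the recipe. If it fails too, compare loading time and sample temperature with your old protocol, try an unopened dye aliquot, and check your serum lot, confluence and mycoplasma status. If the shams recover but the light effect doesn't, measure irradiance at the cell plane, because the same lamp can deliver a different dose with a new height, plate or lid.

Keep the DPBS plates out of the CO2 incubator during that hour, as the buffer is meant for air and will acidify.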